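Deleting corrupted frames is meant to make brain scans comparable between people. However, some people lose many more frames than others, and their connectivity estimates can reflect that loss even when motion in the retained frames looks ordinary.

Filtering seawater is meant to collect its microbes, but the smallest slip through, so the catch underrepresents them. Both procedures remove material selectively, and inspecting only what was kept cannot reveal the extent.

**Exercise**

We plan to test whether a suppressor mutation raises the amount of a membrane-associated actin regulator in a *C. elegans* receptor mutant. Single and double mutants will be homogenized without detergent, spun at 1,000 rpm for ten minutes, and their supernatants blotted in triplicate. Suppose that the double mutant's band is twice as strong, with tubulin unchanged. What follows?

**Solution**

The supernatant corresponds to the retained frames or the filter's catch, and the pellet to what escaped measurement. Each genotype, like each person, may lose a different share. A suppressor that merely releases protein from sedimenting membranes would seem to increase its abundance.

Only a rise in the supernatant follows. Even 1,000 rpm is a fractionation, capable of producing twofold differences between genotypes with equal totals. Measure the total by boiling about 100 adults in 60 µl of SDS buffer, without clearing. As one would examine a filtrate, examine the pellet: resuspend it to its supernatant's volume and load equal volumes. Credit the suppressor with raising abundance only if the uncleared signal rises.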